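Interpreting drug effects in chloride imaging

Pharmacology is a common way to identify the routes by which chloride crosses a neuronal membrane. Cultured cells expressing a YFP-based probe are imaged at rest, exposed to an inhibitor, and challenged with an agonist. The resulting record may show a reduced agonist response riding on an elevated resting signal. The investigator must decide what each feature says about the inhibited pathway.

Chloride flux depends on driving force as well as permeability. An inhibitor that closes one route may also depolarize the cell, increasing entry through the others. At room temperature, the passive level is [Cl]out × 10^(Vm/59), where Vm is in millivolts. Dismissing the elevated signal as acid quenching can therefore discard a real concentration change.

Two controls matter most. First, apply the inhibitor alone in tetrodotoxin, against matched vehicle, both in normal saline and in gluconate saline containing about 8 mM chloride. An elevation confined to normal saline favours influx, whereas one present in both suggests pH or optical effects. Monitor pH, which substitution can itself change. Second, measure voltage in current clamp during inhibitor, agonist and combined application.

Passive entry occurs only when Vm exceeds the chloride reversal potential, measured by gramicidin perforated patch. Immature or chloride-loaded neurons may not meet this condition. Because evidence for the causal role of voltage is limited, test it by repeating the treatment under voltage clamp.

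Report the resting shift, the peak above it and recovery separately, using several inhibitors because none is selective.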